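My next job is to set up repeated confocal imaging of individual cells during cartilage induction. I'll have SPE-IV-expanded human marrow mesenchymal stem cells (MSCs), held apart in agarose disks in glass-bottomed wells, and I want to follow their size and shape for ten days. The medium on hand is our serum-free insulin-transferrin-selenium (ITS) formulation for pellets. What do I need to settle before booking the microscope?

Each image series will come from a cell living dispersed in agarose, so my medium must support that state. Our ITS formulation differentiates these MSCs as pellets, but in agarose they die in it. A rehearsal with chondrocytes could fool me, since they appear to survive there.

Adding 5% SPE-IV maintains good viability at day 10 and still allows the differentiation I want to watch. I'll mix it into the chondrogenic medium before embedding, cover the fresh gels with that mixture, and include it at every change.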